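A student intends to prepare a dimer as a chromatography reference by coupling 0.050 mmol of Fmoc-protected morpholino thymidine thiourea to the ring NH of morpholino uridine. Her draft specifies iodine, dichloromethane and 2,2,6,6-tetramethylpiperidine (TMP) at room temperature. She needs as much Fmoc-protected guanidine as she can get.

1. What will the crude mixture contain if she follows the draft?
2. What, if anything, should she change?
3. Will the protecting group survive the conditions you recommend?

Answer 1. It will contain a reduced amount of guanidine, with TMP adducts as the major side products. In this reaction, TMP's bulk does not stop its NH from competing for the activated thiourea.

Answer 2. She should replace TMP with a large excess of N-ethylmorpholine, which has no NH and raises the yield. A starting range to confirm on a small scale is 0.5–1.0 mmol, added after the iodine and before the thiourea.

Answer 3. Yes. Although Fmoc is base-sensitive, it survives this excess, so she should go ahead with N-ethylmorpholine.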